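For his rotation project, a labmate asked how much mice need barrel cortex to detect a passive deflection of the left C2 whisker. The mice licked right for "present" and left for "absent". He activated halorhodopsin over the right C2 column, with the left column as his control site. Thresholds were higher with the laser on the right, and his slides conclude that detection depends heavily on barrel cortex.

The conclusion needs a condition he has not run, in which both columns are silenced at once. Contralateral silencing can tilt a mouse toward "absent", and ipsilateral silencing toward "present", even when nothing touches the whisker. His comparison counts both tilts as lost sensation. Switching to a laser-off baseline removes only one, and most of the remaining threshold rise could still be bias.

He should first locate both C2 columns by mapping. He can then mix contralateral, ipsilateral and bilateral silencing at 12% of trials apiece, off-brain light at 10% and no laser at 54%, although these shares are only an untested starting point. Each condition needs blanks and the full amplitude range, with plenty of trials near threshold.

Light per column must stay constant. A single beam can hop quickly between two targets, switched off while moving, with one target off the brain for unilateral trials. Recordings should confirm equivalent suppression, because incomplete silencing can make cortex look dispensable.

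Next he should fit each condition with P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))). His threshold, −b0/b1, moves with either bias (b0) or sensitivity (b1). He should also tabulate false alarms and d′ = z(hit rate) − z(false-alarm rate) by amplitude, and use between-mouse pilot variability to power for a small bilateral change.

The deciding comparison sets each condition against laser-off. If only sensory evidence is lost, ipsilateral silencing should do little and bilateral silencing should hurt at least as much as contralateral. If imbalance contributes, b0 and false alarms should shift oppositely on the two sides and recover bilaterally. Both can happen together. With cancellation confirmed, the bilateral reduction in b1 is what belongs on his slides.

Finally, reversing the ports in some mice will show whether any bias follows the answer or the movement.

The supporting evidence is thin and labs disagree, so he needs to demonstrate cancellation on his own rig.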